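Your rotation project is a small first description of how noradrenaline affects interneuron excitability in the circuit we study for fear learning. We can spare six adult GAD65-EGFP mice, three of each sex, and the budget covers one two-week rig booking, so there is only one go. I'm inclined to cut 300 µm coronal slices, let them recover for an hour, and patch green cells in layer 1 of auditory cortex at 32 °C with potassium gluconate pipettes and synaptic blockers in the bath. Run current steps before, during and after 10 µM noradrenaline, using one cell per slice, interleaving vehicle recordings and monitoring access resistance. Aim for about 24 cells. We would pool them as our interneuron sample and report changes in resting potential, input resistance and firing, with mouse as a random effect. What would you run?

With only one booking, I first need the numbers to fit. Twenty-four cells means four per mouse, over six of about ten working days. Auditory cortex spans roughly four 300 µm sections, each with two hemispheres, and at about 45 minutes per recording, four successes and a few failures make a manageable day.

Pooling is my main scientific doubt, since opposite responses in different interneuron classes could cancel. Across all layers that would worry me, but layer 1 already narrows the sample to mostly neurogliaform and related cells, with very few parvalbumin or somatostatin cell bodies. The line's bias toward caudally derived interneurons therefore costs little here. Some diversity will remain, but subdividing 24 cells would leave groups too small to interpret, and each cell's own baseline will reveal any strikingly divergent responses.

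Whole-cell dialysis and rising access resistance could mimic a drug effect over half an hour, but interleaved vehicle, washout and access monitoring address that. One cell per slice prevents carryover, and the blockers remove most indirect network effects. Noradrenaline does oxidize, though a minute or two in warm tubing should cost little of a normally fresh 10 µM solution.

If about half the cells receive drug and their voltage changes scatter by 2 to 3 mV, which is my guess, I could resolve a difference from vehicle of roughly 3 to 4 mV. That is a plausible effect and adequate for a first description, although three mice per sex cannot establish a sex difference.

I would run it as you have proposed, and report the pooled result as the effect of noradrenaline on GAD65-EGFP interneurons in layer 1 of auditory cortex.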